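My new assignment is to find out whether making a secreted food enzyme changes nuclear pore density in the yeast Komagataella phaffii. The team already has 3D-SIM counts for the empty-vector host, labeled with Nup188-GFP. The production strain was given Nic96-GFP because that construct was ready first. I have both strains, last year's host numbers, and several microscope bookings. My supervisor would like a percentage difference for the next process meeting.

What would that percentage mean if I simply imaged the producer? It would combine enzyme production, a different nucleoporin and a different year. Both labels are inner ring proteins, but that does not guarantee equal counts, and adjusting exposure until they look alike would not either. A lower number would not even prove that one fusion is faulty.

So my first job is to put Nic96-GFP into the empty-vector host. At each booking I will bring fresh cultures of that control, the producer and the old Nup188-GFP host, all grown alike. The two hosts will reveal the direction and size of any label offset. Such offsets are known from limited fission yeast work, and I cannot borrow a value for this organism.

For cells at a matching bud stage, I will lock the spot finder's settings and calculate spots per unit of hull area. Each booking then yields R, the producer's mean density over the Nic96-GFP host's mean. My slide will show 100 × (R − 1) for every replicate, with the label stated.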